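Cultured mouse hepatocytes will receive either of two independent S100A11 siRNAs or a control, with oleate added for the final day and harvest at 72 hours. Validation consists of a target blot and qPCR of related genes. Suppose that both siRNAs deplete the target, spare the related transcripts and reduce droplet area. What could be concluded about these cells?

An accidental sequence match is an unlikely explanation, because two independent siRNAs would agree.

A subtler issue is that the relatives are checked only as RNA, although a protein can fall while its transcript stays steady. In mouse liver, S100A11 knockdown lasting a month or more can lower S100A10 this way. Laboratories differ over what that does to fat, so long animal experiments need their own protein check.

That complication, however, belongs to sustained knockdown in the animal. These cells are harvested after three days of siRNA, a treatment that leaves S100A10 protein intact in cultured hepatocytes.

The ordinary reading therefore stands, with no additional group. Conclude that S100A11 supports droplet accumulation in these hepatocytes during brief oleate loading.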